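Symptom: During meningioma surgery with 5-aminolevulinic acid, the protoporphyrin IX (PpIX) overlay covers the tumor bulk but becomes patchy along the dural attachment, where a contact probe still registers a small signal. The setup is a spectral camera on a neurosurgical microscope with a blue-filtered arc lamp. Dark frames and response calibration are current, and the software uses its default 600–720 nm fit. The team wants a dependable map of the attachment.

Likely cause: The default fit may permit only flat or falling backgrounds. Stray lamp light passing the excitation filter reflects from tissue, grows toward the red and can overwhelm autofluorescence. Recalibrating will not remove it.

Check: Plot spectra from normal tissue, specular spots and a phantom without PpIX. Look for upward tilts that the fit misses.

Fix: Model the background as b₀ + b₁(λ − 660)/60, and **allow positive as well as negative b₁ at every pixel**. Leave b₀ free, and keep PpIX and photoproduct amplitudes nonnegative. Add a curved term or measured leakage spectrum only if blank residuals stay structured.

Display: Calculate s²(AᵀA)⁻¹ from the residual variance s² and design matrix A, and derive the 99.99% confidence half-width h of the PpIX amplitude a. Use max(0, 1 − h/a) as opacity, with zero for a = 0. Disable fixed concentration thresholds, since sensitivity varies greatly with blood content.

Confirm: Loss of weak signal under the old constraint is plausible but unmeasured. Add known PpIX spectra to your blanks, compare recovery under both settings, and recheck against the probe.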